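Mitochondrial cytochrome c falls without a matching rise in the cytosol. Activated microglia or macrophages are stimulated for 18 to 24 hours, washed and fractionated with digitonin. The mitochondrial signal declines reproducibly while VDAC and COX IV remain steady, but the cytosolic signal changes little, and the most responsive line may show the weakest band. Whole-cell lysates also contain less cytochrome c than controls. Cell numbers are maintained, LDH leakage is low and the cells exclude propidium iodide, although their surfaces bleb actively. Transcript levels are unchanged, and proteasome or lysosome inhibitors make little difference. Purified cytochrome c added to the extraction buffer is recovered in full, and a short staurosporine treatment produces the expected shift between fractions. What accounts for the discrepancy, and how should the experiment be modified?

The likeliest explanation is that cytochrome c leaves the mitochondria and is then exported into the medium, which is discarded at the wash. Lower whole-cell levels show real loss, while the spike recovery and staurosporine control argue against an extraction fault. Unchanged transcripts and the inhibitor results make reduced transcription or degradation less likely. Active blebbing suggests shedding in microvesicles, which can occur without propidium iodide uptake or much LDH leakage. The most responsive line could therefore have the weakest band because it exports fastest. In microglia, loading appears to depend on P2X7, so lines shedding similar amounts of vesicles may export very different amounts of cytochrome c.

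I would repeat the experiment with the medium treated as a third fraction:

- Sample at about 2, 6, 12 and 24 hours to catch a transient cytosolic peak. Use serum-free medium if tolerated, or vesicle-depleted serum, with a cell-free blank.
- Keep the medium and first wash. Pellet cells at 300 g for 5 minutes and return them to the harvest, then collect pellets at 2,000 g for 20 minutes, 15,000 g for 30 minutes and 100,000 g for 70 minutes. Retain the first of these pellets, since large blebs sediment there.
- Concentrate the final supernatant on a 3 kDa filter, as a 10 kDa membrane can lose this 12 kDa protein.
- Measure every fraction by ELISA after detergent lysis, or by blotting on 0.2 µm membrane. Express results per starting cell number, with LDH measured in parallel.
- Rank the lines by percentage mitochondrial loss, 100 × (1 − treated/untreated), using cytochrome c normalised to VDAC or COX IV and each line's own control. Call this net depletion until the other fractions account for it.

For a quick first test, simply compare detergent-treated conditioned medium from stimulated and control cells. Recovery of roughly the missing amount supports export. Protection from proteinase K unless detergent is present would place it inside vesicles, and probing for COX IV will show whether mitochondrial fragments are also being shed. You can then test whether reducing blebbing with 10 µM Y-27632, or blocking P2X7, restores the cytosolic signal.

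If the medium contains too little, measure new cytochrome c synthesis by metabolic labelling and immunoprecipitation, since steady mRNA does not exclude reduced translation.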